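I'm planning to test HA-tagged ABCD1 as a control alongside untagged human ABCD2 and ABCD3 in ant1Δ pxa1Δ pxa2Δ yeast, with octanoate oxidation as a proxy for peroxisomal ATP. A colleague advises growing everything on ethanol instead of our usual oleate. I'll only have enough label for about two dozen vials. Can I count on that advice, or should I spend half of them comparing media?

Yes, you can count on it. In your strain, ethanol growth reveals an increase in octanoate oxidation from both ABCD2 and ABCD3, while oleate growth leaves them indistinguishable from empty vector. ABCD1 is detectable on either. What you gain is a visible oxidation signal, which is indirect evidence about ATP.

Skip the media comparison. Grow every strain, including an empty-vector control, overnight at 28°C on 2% ethanol medium free of oleate and Tween 80. Put your vials into replicates and compare each transporter with that ethanol-grown control.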